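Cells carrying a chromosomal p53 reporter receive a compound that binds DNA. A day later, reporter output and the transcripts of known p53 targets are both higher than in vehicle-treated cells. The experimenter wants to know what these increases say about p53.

Both signals come from promoters packaged in nucleosomes. Either p53 or nucleosome disruption can therefore raise them, the latter being known for several intercalators with reporters and at least one with native targets. Since either cause predicts agreement, agreement cannot distinguish them. Removing p53 can, so repeat both measurements in matched knockout cells. Abolished induction required p53, whereas surviving induction did not. Validate the comparison with etoposide, which damages DNA without displacing histones and should lose its reporter response. Evidence across laboratories is mixed, so test this in your system.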